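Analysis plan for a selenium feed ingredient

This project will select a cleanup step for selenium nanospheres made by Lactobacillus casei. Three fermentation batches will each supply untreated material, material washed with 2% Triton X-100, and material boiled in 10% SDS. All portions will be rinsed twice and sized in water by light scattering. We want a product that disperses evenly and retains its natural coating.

Scattering diameters arise from the motion of single particles and clusters alike, so they cannot establish coating retention. Triton can aggregate particles more than SDS despite removing less lipid-rich coating. SDS may or may not increase size, for unknown reasons.

We will therefore score two endpoints separately. Coating loss will be 1 − treated/untreated for pellet lipid, protein and carbohydrate per milligram dry mass. Aggregation will be judged from diameter, polydispersity and several electron microscopy fields. Since evidence across laboratories is mixed, neither wash will be accepted without both checks on our organism.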